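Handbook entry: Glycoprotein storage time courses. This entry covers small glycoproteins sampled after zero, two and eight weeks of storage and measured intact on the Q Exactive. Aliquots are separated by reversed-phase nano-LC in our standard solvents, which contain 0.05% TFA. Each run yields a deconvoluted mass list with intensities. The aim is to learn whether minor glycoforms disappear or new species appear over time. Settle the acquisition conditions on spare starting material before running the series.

1. Look for TFA adducts, which can pass for new species. They lie n × 113.993/z above each parent, where z is charge and n is 1 to 3.
2. Quantify them in triplicate for an abundant, a middling and a scarce glycoform. Total three leading isotopes over three leading charge states, then divide satellite by parent intensity.
3. Most importantly, run All Ion Fragmentation (AIF) at the lowest available energy. The collision cell can strip most adducts even when maximum in-source CID does nothing. Support across instruments is thin, so test each setting on and off.
4. Where separation allows, change completely to 0.05% difluoroacetic acid and keep AIF, which should leave almost no adducts. Diluted or mixed TFA still attaches. Going to 0.1% sharpens separation but can cost weak glycoforms.
5. After changing acid, pick charge states afresh, since they rise by about one, and use offsets of n × 96.002/z.
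6. Confirm that AIF adds no sialic acid loss (291.095 Da), which would resemble storage damage.
7. Adopt whichever conditions give the most non-overlapping glycoforms above a fixed threshold in every replicate.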